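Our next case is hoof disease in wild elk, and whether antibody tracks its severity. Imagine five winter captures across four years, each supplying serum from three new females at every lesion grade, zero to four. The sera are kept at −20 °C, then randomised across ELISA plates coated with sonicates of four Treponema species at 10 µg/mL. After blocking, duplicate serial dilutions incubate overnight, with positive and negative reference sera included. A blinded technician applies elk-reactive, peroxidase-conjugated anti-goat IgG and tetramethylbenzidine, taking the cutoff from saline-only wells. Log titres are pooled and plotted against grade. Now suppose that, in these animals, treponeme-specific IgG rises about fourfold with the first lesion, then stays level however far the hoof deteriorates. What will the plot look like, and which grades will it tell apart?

Pooling across winters deserves a look, because exposure, body condition and time in the freezer could all shift titres between captures. To create or erase a grade difference, though, those shifts would need to fall unevenly across grades. Every capture supplies three animals at every grade, so a high or low winter moves all five groups together. It adds scatter, which including capture in the analysis will largely remove. IgG is also fairly stable at −20 °C, and randomisation keeps plate effects from lining up with grade.

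The saline cutoff is another consideration. Those wells omit nonspecific serum binding, and sonicates contain antigens shared with harmless spirochaetes, so healthy elk will probably have measurable titres. That makes the cutoff unsuitable for declaring an animal infected, but it still provides a common endpoint for comparing dilutions. Background could shrink the step: if it equalled the specific signal in healthy animals, a fourfold rise would appear as about 2.5-fold. It would have to be several times larger to hide the rise, which is unlikely with effective blocking and would show in your negative reference. Provided the series runs far enough to reach endpoints, saturation of the first wells will not impose a false plateau.

Expect a step followed by a flat line. Grade zero will sit lowest, and grades one to four will lie together about 0.6 log10 units higher, equivalent to two doubling dilutions, or somewhat less if background is appreciable. You have 15 animals per grade. Assuming a rough standard deviation of one to one and a half doubling dilutions, the standard error of a difference between grades is about 0.4 to 0.55 dilutions, so the step should be clear despite overlap between individuals. The assay will distinguish grade zero from the affected grades at group level, but will not distinguish grades one to four from one another.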